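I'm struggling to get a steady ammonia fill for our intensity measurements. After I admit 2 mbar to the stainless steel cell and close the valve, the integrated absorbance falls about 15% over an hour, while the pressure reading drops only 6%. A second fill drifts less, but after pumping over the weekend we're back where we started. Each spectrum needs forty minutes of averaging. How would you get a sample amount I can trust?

I'd condition the cell with ammonia, then measure under a slow flow. Your pattern points to ammonia adsorbing on the steel and displacing water, so total pressure understates the loss. Weekend pumping strips off the ammonia and resets the walls.

Soak the cell and inlet at 5 to 10 mbar for an hour, then do three or four fills at 2 mbar, pumping only briefly between them. Flow a few sccm, throttle the outlet to hold 2 mbar, and read a capacitance manometer on the cell itself. Start averaging once quick scans agree within your error budget.

A leak or outgassing could also mask the pressure drop, so first isolate the evacuated cell for an hour. The discrepancy is about 0.18 mbar, and a comparable rise calls for leak checking and baking. Little rise, with water lines growing only after filling, supports displacement.

If you can't flow, condition until the drift is below about 1% per run and save the forty minutes in two-minute blocks. Track several unsaturated lines with well-known intensities to get the mean ammonia column, though your results will then be relative to those references. For independent absolute values, extrapolate the areas back to filling time and repeat at several pressures, allowing for rapid initial exchange in the uncertainty. If drift persists, move to a glass or SilcoNert-coated cell and inlet.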